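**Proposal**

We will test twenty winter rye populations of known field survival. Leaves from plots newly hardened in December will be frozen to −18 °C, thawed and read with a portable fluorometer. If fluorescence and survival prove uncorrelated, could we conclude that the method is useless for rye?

**Review**

That null would rest on material with just one past, and prior conditions can decide whether a test reveals anything. Rat insulin-producing cells, for unknown reasons, stop dividing in response to steroids within a week in culture, making an active drug look inert.

Your equivalent of culture age is time spent in frost, though here too little is the risk. Freshly hardened wheat predicts poorly, perhaps because its membranes need natural freezes. Rye may be similar, so you could reject a sound method.

Add undamaged leaves collected in February, after prolonged frost and before spring growth. Apply the screen used for wheat: across populations, reaction-centre density, trapping and electron transport per cross-section should all correlate negatively with dissipation. Resample later if signs are mixed or positive, and compare each date with survival before judging the method.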